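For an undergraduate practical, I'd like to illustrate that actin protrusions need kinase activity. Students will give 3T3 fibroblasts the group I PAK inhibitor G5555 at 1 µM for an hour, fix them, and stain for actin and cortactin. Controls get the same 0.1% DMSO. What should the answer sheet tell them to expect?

Solvent effects needn't trouble you, since the DMSO is matched. But your exercise assumes that a silenced enzyme is as good as gone. It can still occupy its binding sites, and by staying there may turn a pathway up.

PAK appears to do this in fibroblasts, becoming a scaffold that stimulates PI3K. Students may find one broad lamellipodium, or cortactin rings in most cells, and wrongly attribute everything to missing phosphorylation of PAK's targets. Swapping kinase inhibitors or using kinase-dead PAK can give the same rings.

Results differ from lab to lab, so rehearse before writing the sheet. Score rings in at least 100 cells per replicate, measure spreading, and compare phospho-AKT with total AKT. Then give each group four coverslips: vehicle, G5555, the PI3K inhibitor LY294002 at 10 µM, and both. Changes caused by excess PI3K signalling should recede with both drugs, just as lost gradient-induced persistence can return. Tell students that a protrusion defect points to PAK catalysis only if LY294002 alone spares protrusions and the defect remains with both drugs verified as working.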